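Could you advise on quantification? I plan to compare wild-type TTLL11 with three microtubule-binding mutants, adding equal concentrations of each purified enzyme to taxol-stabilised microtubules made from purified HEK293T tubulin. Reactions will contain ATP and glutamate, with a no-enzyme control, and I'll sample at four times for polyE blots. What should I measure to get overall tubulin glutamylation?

You might worry about chains already on the tubulin, but your no-enzyme control accounts for those. A subtler issue is that polyE reports a modification, leaving you to infer its carrier from size, so a similarly sized protein could be counted too. In transfected HEK293T lysates, an unidentified substrate between α- and β-tubulin stays glutamylated with binding mutants and flatters them. There, β must be located independently and the middle band left out.

That requires the other substrate to be in the reaction, and yours is assembled from purified proteins. Run a standard gel and measure the whole tubulin band within the linear range. Normalise to tubulin loaded, subtract the no-enzyme value, and compare initial rates.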